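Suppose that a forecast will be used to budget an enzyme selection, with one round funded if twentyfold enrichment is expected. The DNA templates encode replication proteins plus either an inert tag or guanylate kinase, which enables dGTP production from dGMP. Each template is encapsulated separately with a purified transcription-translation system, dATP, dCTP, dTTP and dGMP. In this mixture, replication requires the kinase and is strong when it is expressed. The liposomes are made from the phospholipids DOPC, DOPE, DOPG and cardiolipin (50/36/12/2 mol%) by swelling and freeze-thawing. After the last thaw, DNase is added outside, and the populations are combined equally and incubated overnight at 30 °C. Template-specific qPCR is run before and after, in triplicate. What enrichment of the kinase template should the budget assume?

Enrichment is the amplification of the kinase template divided by that of the inert one. Twentyfold therefore requires both strong replication and keeping its benefit inside the liposomes that made the kinase.

Template swapping during freeze-thawing is not a concern, because you combine the populations after the last thaw. Replication outside the liposomes should also be negligible, since DNase destroys exposed templates. A constant qPCR bias largely cancels when you compare ratios before and after.

Sharing of nucleotides is harder to exclude. The inert liposomes contain everything needed for replication except dGTP, and DNase stops neither that nucleotide nor the kinase. A perfect bilayer of these lipids would pass very little of anything so highly charged, and 30 °C is well above their melting transitions. However, swollen, freeze-thawed liposomes in a concentrated protein mixture are heterogeneous, and some can develop transient defects or burst overnight. Small defects can admit nucleotides while still protecting DNA from DNase.

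Dilution outside might seem to protect you, but you describe no wash, so unencapsulated dGMP remains available to any escaped kinase. Just 1 nM enzyme turning over ten times per second could process 36 µM substrate per hour, and the mixture's nucleoside diphosphate kinase completes the conversion to dGTP. Micromolar levels can support replication, so the surrounding solution could become a shared supply.

It takes little sharing to spoil the selection. If kinase templates amplify a hundredfold and only 5% of inert templates do likewise, the inert population grows about sixfold, and enrichment falls to seventeen. At 30%, it falls to about three. Stronger replication barely helps, because the freeloaders benefit too.

I would budget for roughly threefold enrichment and would not fund the round on a twentyfold expectation. That figure is a planning judgment, since the leakage is unmeasured, but I think the risk of dGTP sharing makes missing your threshold more likely than meeting it.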